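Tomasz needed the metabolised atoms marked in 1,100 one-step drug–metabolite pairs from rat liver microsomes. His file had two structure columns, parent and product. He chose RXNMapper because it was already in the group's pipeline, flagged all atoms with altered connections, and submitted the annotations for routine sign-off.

Redo the alignment by maximum common substructure, or with LocalMapper, which performs similarly. On pairs lacking co-reactants, RXNMapper can leave nearly one extra record in five incorrectly labelled. The probable reason is that added atoms have no listed source, so it reuses existing ones, such as a carbonyl oxygen for a new hydroxyl, and reports changes that never happened. Because evidence is limited to one database, Tomasz should check both versions against a hand-labelled random sample. He should separate exact, partial and neighbour-only matches, as crediting any overlap can reverse the ranking.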